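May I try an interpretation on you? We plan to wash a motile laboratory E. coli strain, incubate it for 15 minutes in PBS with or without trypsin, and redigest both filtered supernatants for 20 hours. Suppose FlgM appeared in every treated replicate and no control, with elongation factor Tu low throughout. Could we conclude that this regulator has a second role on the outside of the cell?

Your argument moves from "recovered only after treatment" to "sitting where the treatment acts". That step requires the treatment to leave every other route into the sample unchanged. With live cells followed by a separation, it may affect both what is let out and what gets through, so the untreated tube need not represent the treated tube's background.

FlgM is soluble and leaves through the flagellar export system. In shaved Salmonella it can give just the pattern you describe, and similar machinery makes that a reasonable expectation in E. coli, though not a certainty. Damaged flagella might export more, trypsin might free cell-associated protein, or peptides might pass through handling better than intact protein. The matter is unresolved, so you could be proposing a new function for ordinary secreted material.

Trypsin-only detection would not establish surface location. Low elongation factor Tu would argue against lysis, and redigestion against incomplete digestion, but neither shows anchoring. Classify FlgM as secreted and report protease-dependent recovery, without claiming new synthesis or zero secretion in the control. To investigate, add an inactivated-trypsin arm to ask whether cleavage is required, spike intact FlgM into a control before cell removal to measure losses, and immunoblot pellets and supernatants. Claim a surface location only with independent evidence, such as specific staining of intact, untreated cells.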